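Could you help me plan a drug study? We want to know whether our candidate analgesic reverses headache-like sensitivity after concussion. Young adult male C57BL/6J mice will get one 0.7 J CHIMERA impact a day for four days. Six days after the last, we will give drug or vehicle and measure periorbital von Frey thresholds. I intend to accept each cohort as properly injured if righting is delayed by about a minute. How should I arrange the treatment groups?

Your drug needs allodynia to reverse, and that depends on where the piston lands. Impacts over bregma lower day-six thresholds by roughly 0.8 g, whereas identical impacts about 5 mm forward leave them near sham. Both delay righting by close to a minute, so your acceptance rule could pass a cohort with no threshold drop to treat, and a useful compound could look inactive.

1. Randomize mice to sham or injury, and to drug or vehicle within each. Give shams the same isoflurane exposure.
2. Set each head by external landmarks so that the midline impact is centered over bregma. Ink the piston and inspect the mark.
3. On day six, measure periorbital thresholds before and after dosing, blind to group.
4. Confirm that injured mice sit below shams before dosing, then compare the change under drug with the change under vehicle.

If righting is delayed but predose thresholds match sham, examine placement before increasing the energy. Judge the compound only in a cohort whose thresholds show that allodynia was present.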